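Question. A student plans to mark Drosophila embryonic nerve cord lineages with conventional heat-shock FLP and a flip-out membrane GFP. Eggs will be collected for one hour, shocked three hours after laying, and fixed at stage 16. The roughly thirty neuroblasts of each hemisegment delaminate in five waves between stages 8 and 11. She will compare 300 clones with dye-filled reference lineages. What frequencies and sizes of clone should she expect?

Model answer. The design samples an asynchronous population at a single moment. Equal representation would require every founder to be equally markable then. If responsiveness instead arrives with a developmental step, founders taking that step late are undersampled. Also, an inherited mark cannot reach daughters born before it was made.

If delamination is that step here, she should see too many early lineages, too few late ones, and clones smaller than the references. She might misread these as true differences in abundance or cell number.

This prediction is tentative because it comes from another recombinase. With Flybow and hs-mFlp5, switching apparently takes place in delaminated neuroblasts, often after one division, rather than in the neuroectoderm. First-born neurons such as aCC and pCC may never be included.

She should run separate cohorts at stages 5–8 (2.5–3.5 hours at 25°C) and stage 11 (6–7 hours). A shared bias should make lineages such as NB3-3 and NB6-4 commoner in the second. She should take early lineages from the first, recording which first-born cells each lacks.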